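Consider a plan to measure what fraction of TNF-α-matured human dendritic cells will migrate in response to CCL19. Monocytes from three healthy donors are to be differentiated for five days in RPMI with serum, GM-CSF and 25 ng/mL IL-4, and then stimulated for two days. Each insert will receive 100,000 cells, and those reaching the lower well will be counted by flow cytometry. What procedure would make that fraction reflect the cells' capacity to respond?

Cells reach the lower well both by wandering and by following CCL19 through CCR7, a receptor they acquire during maturation. If N cells are loaded, B cross toward medium and T cross toward chemokine, the specific fraction is F = (T − B)/N. Each culture needs its own B.

This subtraction corrects for wandering, but it cannot restore a response that the cells never developed. IL-4 kept alongside TNF-α reduces CCR7 transcript and protein, leaving a third to a half as much on the surface. Probably for that reason, F can sink to little more than half its value without IL-4. Replicate inserts would all share that loss, so the correction has to be made in the culture.

It follows that the differentiation medium must be removed on day five. Because 1 ng/mL IL-4 still acts on CCR7, washing is a sensible way to do it. Culture the cells for 48 hours without IL-4 in fresh RPMI, 10% fetal calf serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Then allow five hours across 8 µm pores toward 1000 ng/mL CCL19 or medium, and report F for each donor.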